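When does a matching signal identify a substance? A drug separating from solution may show a Raman band exactly where the melted drug does, suggesting that it is noncrystalline. Yet another crystal form can share that band, so the noncrystalline share is overstated unless order is tested independently. Any single reading pools everything that produces it.

Exercise

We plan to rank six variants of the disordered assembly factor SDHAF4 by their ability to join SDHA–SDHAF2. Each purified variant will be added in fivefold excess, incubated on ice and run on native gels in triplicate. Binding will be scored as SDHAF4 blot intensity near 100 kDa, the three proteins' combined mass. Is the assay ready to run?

Solution

The score trusts one position to report one species, so other occupants will inflate it. The 100 kDa window is our Raman band, and the unsuspected crystal is an SDHAF4 oligomer, which can migrate there without a partner. A variant unable to bind could score well. Bound SDHAF4 can meanwhile run near 150 kDa, probably owing to its disorder, and go uncounted.

The assay needs a pilot, particularly as laboratories report conflicting positions. Run every component and variant alone on native and SDS gels, at dilutions spanning the assay concentration. On the native gel, include verified SDHA–SDHAF2, SDHA–SDHAF4 and ternary standards kept at 4 °C, and probe for all three proteins. If the SDHAF4 complexes run near 150 kDa, treat SDHAF4 at 100 as probably unbound. Score partner-dependent signal at the measured ternary position, confirming by co-immunoprecipitation that SDHAF2 is retained.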